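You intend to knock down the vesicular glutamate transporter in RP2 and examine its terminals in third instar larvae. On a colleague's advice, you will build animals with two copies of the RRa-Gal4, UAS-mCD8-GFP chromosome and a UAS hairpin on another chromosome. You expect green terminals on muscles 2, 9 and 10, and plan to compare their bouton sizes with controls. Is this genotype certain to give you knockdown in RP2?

**Short answer.** No. Two copies are the way to see RP2, and the first thing to try when one copy fails to manipulate it, but you still have to demonstrate knockdown.

**Why green terminals are not enough.** In third instars, one copy of this chromosome labels essentially only aCC, and two copies add RP2. The second chromosome doubles driver and reporter together. One copy probably provides too little Gal4 in RP2, but the extra reporter may simply raise faint GFP above detection. You could gain a visible neuron without useful knockdown.

**What to do.**

1. Check your stock, because results differ between labs. Rear one-copy and two-copy larvae in parallel at 25°C, stain third instars for GFP and HRP, and count RP2-positive hemisegments at identical settings.
2. Read the pattern. Labeling mainly with two copies supports using homozygotes. Labeling with one means that an outcross is not aCC-only in your hands. If aCC is labeled but RP2 appears in neither group, homozygosity is not enough to mark it.
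3. Stain for the transporter in the final hairpin genotype. This is the deciding step. Measure it within RP2 boutons, against hairpin-free controls with the same driver and reporter dosage, and use aCC on muscle 1 to see whether the hairpin works at all.
4. Run the same stain on one-copy hairpin larvae. An unlabeled RP2 may express weakly, and the driver reaches it in embryos and first instars, so these animals cannot be assumed to be unaffected controls. If they show good depletion, the simple cross will serve for the knockdown.

**Decision.** If the transporter is clearly reduced in RP2, measure the boutons and interpret the result, even if it is negative. If it persists with two copies, change the hairpin or driver before collecting bouton data.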